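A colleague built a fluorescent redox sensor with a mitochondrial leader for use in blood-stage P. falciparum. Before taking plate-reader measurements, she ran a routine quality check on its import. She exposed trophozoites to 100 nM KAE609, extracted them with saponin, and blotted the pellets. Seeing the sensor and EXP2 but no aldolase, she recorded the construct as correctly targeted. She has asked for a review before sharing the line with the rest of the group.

The line may be fine, but this check cannot yet approve it. It assumes that unimported sensor leaves the cell as readily as aldolase does. Cytosolic proteins differ in this respect, and one that is partly held back at 100 nM can be fully released at 1 µM. Some of her band could therefore be cytosolic sensor, which would contaminate every later redox reading. An aldolase correction would not reveal it.

She should repeat the check at 1 µM, keeping vehicle and 100 nM for comparison. She should also process a leaderless sensor line, because support for this dose comes from the isoforms of just one enzyme and may not carry over to an engineered reporter.

Both lines need to be synchronized to about 30–34 hours in normal-sodium medium, since stray rings may keep their cytosol. The saponin lot must first be shown to release aldolase with drug and not without it. She can then treat about ten million infected cells per condition for two hours, bring each directly to 0.05% saponin, wash twice in PBS, and dissolve the pellets in 2% SDS. Equal parasite equivalents should be probed for sensor, aldolase and EXP2. Any aldolase in a treated pellet calls for a look at the smear and the detergent before a higher dose.

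The retained share is the treated sensor/EXP2 ratio divided by the vehicle ratio. She should trust the 1 µM value only if the leaderless sensor is gone and a soluble matrix marker remains. If retention declines between doses, she needs further doses to find where it levels off before stating an import efficiency.

Finally, a blot cannot identify the compartment. She should view unfixed, extracted cells on poly-lysine within about 15 minutes, alongside a mitochondrial marker. Mitochondrial fluorescence can withstand this treatment, so approval should require overlap with that marker and little loss of total sensor.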